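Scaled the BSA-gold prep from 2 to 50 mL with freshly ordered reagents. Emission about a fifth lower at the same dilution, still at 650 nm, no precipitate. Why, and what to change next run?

My best bet is the new reagents, particularly the BSA lot, although you changed scale at the same time. An unchanged 650 nm peak without precipitate suggests you made similar emitters, either fewer or slightly less efficient. I'd consider these causes, in order:

1. The BSA differs. Lots and grades vary in purity, free thiol, bound fatty acids and moisture, which can plausibly account for 20%. Check that the product number matches, then reserve a good lot or try 40, 50 and 60 mg/mL with this one. Prefer at least 98% pure BSA that hasn't been defatted, since contaminating proteins may compete for gold and bound fatty acids modestly raise the quantum yield. If yours is defatted, try six equivalents of palmitic acid (62 µL of 15 mg/mL in ethanol per 40 mg BSA) before or just after synthesis, against an ethanol-only control.

2. Mixing or pH changed. Gold and base disperse more slowly in 50 mL. Add the gold steadily with strong stirring, short of foaming, wait two minutes, then add the NaOH. Confirm that the pH is near 12.

3. The larger batch is lagging. It warms more slowly, especially in an air incubator, and has less air contact per volume. Prewarm the solutions, use a roomy flask in a water bath and stop when emission plateaus.

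4. The gold concentration changed. Chloroauric acid is hygroscopic, so equal masses from old and new bottles can contain different amounts of gold. Check the hydrate used in your calculation, and make the whole bottle into one stock to avoid repeated weighing.

Next run, make 2 mL and 50 mL batches side by side from the new stocks, plus a 2 mL batch with the old reagents if any remain. Duplicate the small ones to see your normal scatter. If both new batches are dim, swap reagents individually, starting with BSA. If only the large one is dim, fix mixing and heating, or fall back on pooling small batches.

Meanwhile, give an aliquot of the current batch a few more hours at reaction temperature, provided it is still alkaline. Compare emission divided by absorbance at the excitation wavelength, keeping absorbance below 0.1 and reading everything in one session. If that ratio matches the old batch, the material is just as efficient and I'd use it.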